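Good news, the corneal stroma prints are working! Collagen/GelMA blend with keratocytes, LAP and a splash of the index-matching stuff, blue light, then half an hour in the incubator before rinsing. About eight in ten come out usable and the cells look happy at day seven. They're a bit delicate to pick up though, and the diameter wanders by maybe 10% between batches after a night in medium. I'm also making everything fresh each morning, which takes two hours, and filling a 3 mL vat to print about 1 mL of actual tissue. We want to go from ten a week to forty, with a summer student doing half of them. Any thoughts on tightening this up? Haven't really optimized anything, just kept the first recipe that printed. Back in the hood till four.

Eight in ten is a good start, so I'd keep the recipe and tighten the handling first.

1. Measure that splash. Index matching changes light delivery, and if it's iodixanol (OptiPrep), even a few percent can hold back collagen assembly until it's removed. Your prints may therefore be relying on the cured GelMA alone before rinsing. Fix the percentage at your usual amount.
2. Standardize resin temperature, time from mixing to printing, and measured light dose. Variable crosslinking is my first guess for the wandering diameter. Photograph prints after rinsing and the next morning: swelling suggests undercuring, while shrinkage absent from cell-free controls suggests keratocyte contraction.
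3. For strength, compare your current exposure with 20% more, each with 30 or 60 minutes of incubation, using three prints per condition. Rinse warm. If it's iodixanol, waiting longer before rinsing is unlikely to help, so give the 60 minute group their incubation after rinsing, with two or three medium changes. That may let the collagen assemble, though it's uncertain inside cured GelMA. Recheck clarity and day seven viability, and only add GelMA if they're still fragile.
4. Make GelMA/LAP stock in bulk and freeze single-use aliquots in the dark. Add freshly neutralized collagen and cells on the day.
5. Try a smaller vat or more prints per fill. Avoid reusing exposed resin, which cures differently.

Two sessions of 25 prints should give you forty usable ones. Give the student a one-page protocol with a diameter tolerance, and have them run two batches alongside you from the same resin. Moving prints in cell strainers will save a lot of breakages.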